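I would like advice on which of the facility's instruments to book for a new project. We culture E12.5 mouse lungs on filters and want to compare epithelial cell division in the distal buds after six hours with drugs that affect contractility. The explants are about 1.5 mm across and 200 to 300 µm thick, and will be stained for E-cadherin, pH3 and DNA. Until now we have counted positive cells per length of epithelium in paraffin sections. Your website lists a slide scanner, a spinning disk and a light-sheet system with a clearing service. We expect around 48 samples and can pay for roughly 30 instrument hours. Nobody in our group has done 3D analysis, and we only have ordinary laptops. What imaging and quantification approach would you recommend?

I'd book the spinning disk and count mitoses in optical sections of whole mounts. Flat explants suit it, and the analysis will run in Fiji on your laptops.

1. Fix in 4% PFA for an hour, permeabilise in 0.5% Triton, and allow two days for primaries and one for secondaries. Put E-cadherin in far red for better penetration.
2. Clear in a mountant such as RapiClear, using spacers, with the tissue facing the coverslip.
3. Pilot two spare explants, checking that you can distinguish epithelium from mesenchyme at depth.
4. Image four to six buds per explant, chosen by position, at 20x to 25x with 2 µm steps. At 20 minutes each, that takes 16 hours, leaving plenty for the pilot and repeats.
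5. Count blind in three planes 15 µm apart, within 100 µm of each tip. Avoid projections, which superimpose mesenchymal mitoses.
6. Report the percentage of epithelial nuclei positive for pH3, pooled per explant. Contractility drugs change cell shape, so counts per length could shift without any change in division.

Light-sheet would be better for whole-tree branching, but brings much heavier analysis. If staining penetrates poorly, fall back on paraffin sections and the slide scanner.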